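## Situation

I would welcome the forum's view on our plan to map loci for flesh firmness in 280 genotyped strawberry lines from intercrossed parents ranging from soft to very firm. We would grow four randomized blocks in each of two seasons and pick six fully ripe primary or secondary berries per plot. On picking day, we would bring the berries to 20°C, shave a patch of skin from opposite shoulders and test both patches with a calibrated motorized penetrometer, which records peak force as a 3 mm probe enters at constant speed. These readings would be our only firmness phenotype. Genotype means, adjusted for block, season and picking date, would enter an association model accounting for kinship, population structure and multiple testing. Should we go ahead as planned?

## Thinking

A puncture test is most at home on apples and pears, where a peeled patch exposes a thick, fairly uniform layer of flesh. Strawberries are smaller and softer, with a cortex surrounding pith and sometimes a cavity, so I would first ask whether peak force still means flesh firmness.

Skin could set the peak, in which case you would map skin toughness. You are shaving it off, however, and the surface achenes go with it, so that objection falls. Could the probe be reading the core or a hollow? A 3 mm tip on the shoulder of a large primary or secondary berry has a reasonable amount of flesh to enter at ordinary test depths, and reaching a cavity afterwards would not erase a peak already recorded. Nor do I see the range of your parents defeating the instrument. Soft fruit can fall below the useful range of a hand gauge, but a calibrated motorized unit is routine for strawberries and removes variation in pushing speed.

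Ripeness is the more serious candidate, since strawberries soften quickly and a locus for ripening time could pose as one for firmness. Yet you pick at a common stage, restrict fruit rank, test that day at one temperature and adjust for picking date. Some error in judging ripeness will remain, but nothing here suggests that it would rival the differences between soft and very firm parents.

Does having only one phenotype matter? It would if you were claiming shelf life or bruise resistance, which involve other tissues and processes. Your stated trait is flesh firmness, and this measures it directly.

That leaves the genetics. Each line contributes up to 48 berries from eight plots across two seasons, which should give reliable means, and your model handles the relatedness produced by intercrossing. With 280 lines you may miss small effects, but that limits how many loci you find without undermining those you do.

None of these objections survives as a reason to change the design, and I am confident in it. Go ahead as planned.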